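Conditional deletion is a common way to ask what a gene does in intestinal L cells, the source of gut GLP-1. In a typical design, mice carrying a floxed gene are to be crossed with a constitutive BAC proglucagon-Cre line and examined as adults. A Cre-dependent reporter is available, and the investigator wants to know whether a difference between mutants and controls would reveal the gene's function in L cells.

This driver alone cannot support that conclusion. In mouse small intestine it labels most L cells, but also GLP-1-negative mesenchymal cells in the lamina propria, the connective tissue of the villus core. They may derive from epithelium or from mesenchymal precursors that express Cre briefly or weakly. In either case, the floxed gene is at risk in stroma.

Routine validation overlooks them. Epithelial scoring excludes their compartment, and newborn tissue precedes their appearance. A direct promoter reporter shows only current or recent expression, whereas recombination is permanent and inherited.

Examine duodenum at the age of phenotyping, using reporter-bearing littermates with and without Cre. Stain for reporter and GLP-1, and score the lamina propria separately. Cre-dependent label in hormone-negative mesenchymal cells establishes stromal targeting. Separate reporter co-stains with vimentin and α-smooth muscle actin each identify a subset of these cells. Because some L cells express vimentin, classification rests jointly on position, shape and hormone content.

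Where labelled stroma expresses the gene, the sensible next experiment is to test whether an epithelium-restricted driver reproduces the phenotype.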